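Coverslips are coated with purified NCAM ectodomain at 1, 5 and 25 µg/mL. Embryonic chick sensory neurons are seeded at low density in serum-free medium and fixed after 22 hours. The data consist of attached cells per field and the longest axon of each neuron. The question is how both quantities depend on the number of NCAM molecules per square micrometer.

A quick plot against concentration could make active NCAM look inert. To see why, write the response as R = f(ρ, B), where ρ is NCAM density and B is background adhesion. Even in brief, sparse, serum-free cultures, B can be large, apparently because cells shed proteins onto glass. If B alone brings R near its ceiling, changing ρ does little.

We therefore need B near zero, which we obtain by passivating the glass with polyethylene glycol (PEG) silane.

We also need to know ρ, so we start from glass carrying a hexagonal array of 5 nm gold dots. At spacing d nanometers, each dot occupies (√3/2)d². One molecule per dot then gives ρ = 1.155 × 10⁶/d² per µm². To fix orientation, we capture a membrane-proximal His tag on nickel-loaded thiol-nitrilotriacetic acid linkers.

Varying d from about 30 to 140 nm now traces f(ρ, 0) for each readout. Evidence across laboratories is mixed, so test both premises: bare glass reveals your background, and PEG alone should hold essentially no cells.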